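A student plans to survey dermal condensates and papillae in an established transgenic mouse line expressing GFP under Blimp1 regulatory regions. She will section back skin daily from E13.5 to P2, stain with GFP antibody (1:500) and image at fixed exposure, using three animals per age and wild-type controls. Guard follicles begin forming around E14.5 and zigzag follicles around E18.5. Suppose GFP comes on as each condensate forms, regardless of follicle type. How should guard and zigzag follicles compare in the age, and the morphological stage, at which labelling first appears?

Let's draw two clocks, one for the animal's age and one for each follicle's stage. Guard and zigzag follicles start about four days apart, but both pass through placode, germ and peg stages.

Our stain responds to GFP protein. Autofluorescence or nonspecific antibody binding could imitate it, but would also appear in wild-type skin. If condensates did not express the reporter, we would see unlabelled cell clusters beneath the placodes, even with differentiating epidermis glowing above. Persistent GFP could blur when expression ends, but cannot make it start earlier.

Could the transgene depart from native Blimp1? That would matter for claims about the endogenous gene, which Blimp1 staining could check. Here we are comparing reporter onset, already supposed to accompany condensation, so it does not change our prediction.

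We therefore expect guard condensates to label at about E14.5 and zigzag condensates at about E18.5 to birth, with daily sampling blurring each by up to a day. Both should first label at the same morphological stage, as the condensate forms beneath the placode or early germ. An E18.5 section should show newly labelled zigzag condensates beside much more advanced guard follicles.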